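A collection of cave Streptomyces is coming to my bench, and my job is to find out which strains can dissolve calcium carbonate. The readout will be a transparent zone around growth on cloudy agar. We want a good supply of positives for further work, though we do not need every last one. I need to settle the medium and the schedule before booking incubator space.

Most people would start with a glucose plate, reasoning that sugar yields acid and acid dissolves carbonate. Yet on minimal agar, glucose suppresses dissolution in many cave Streptomyces. Most clear without sugar, and adding 5 g/l cuts the number of positives by roughly two thirds. That is known for moonmilk strains, possibly not from every cave, so I will begin with a pilot on ours.

First, I need a minimal base. A standard one has, per litre, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. The glucose effect has not been confirmed with asparagine as the nitrogen source, which the pilot will also let me check.

Second, I will add 2 g/l CaCO₃ and prepare two versions, one with no sugar and one with 5 g/l glucose. I must keep the carbonate suspended while pouring.

Third, I will spot about a dozen isolates in duplicate on each version and leave some plates uninoculated for comparison.

Fourth, after 4 weeks at 28°C, I will score growth and clearing separately. If neither medium clears, I will look at whether the spots grew and reconsider the nitrogen source before calling anything negative.

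Fifth, I will choose the plates for the whole collection. Around one strain in ten needs glucose to clear, so a few extra positives would be no surprise.

Could I use dilute nutrient agar instead? At 1:100 strength it reverses the response, and glucose helps some strains clear. It still finds far fewer dissolvers than sugar-free minimal agar, so I would lose by switching.

I will book two four-week runs. Every strain goes on sugar-free minimal agar once the pilot shows halos on it, and I will add the glucose version only if it reveals dissolvers that the plain plate misses.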